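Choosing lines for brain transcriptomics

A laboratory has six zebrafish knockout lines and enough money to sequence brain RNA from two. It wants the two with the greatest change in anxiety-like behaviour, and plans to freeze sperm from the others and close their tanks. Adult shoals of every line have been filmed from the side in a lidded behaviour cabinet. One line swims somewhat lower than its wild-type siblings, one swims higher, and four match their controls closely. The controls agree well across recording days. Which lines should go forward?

The ranking should wait until all six lines have also been filmed in the open room. A cabinet shelters fish, so a mutant that overreacts to exposure may swim normally inside it and yet crowd the floor of an uncovered tank. The strongest candidate could be among the four about to be retired. Steady controls offer no protection, because wild types may behave alike in both places.

Complete the data as follows, keeping the tank and water depth constant.

1. Stand the transparent tank uncovered on a table in the middle of the room, with a wide view. Use ceiling lighting of about 400 lux and a light panel 40 cm behind it.
2. For enclosed recordings, cover and surround it with black panels, and supply constant overhead light of similar brightness. Keep this condition, since it can reveal surface-dwelling in lines that look normal outside.
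3. Let shoals of ten acclimatise for five minutes, then film from the side for ten. Use fresh shoals or counterbalance the order, and set shoal numbers from pilot variance.
4. Average each shoal's proportions in the top, middle and bottom thirds.
5. Treating shoals as replicates, calculate D = mutant mean − wild-type mean in each setting, and then the interaction, D(exposed) − D(enclosed), all with confidence intervals.

Select lines with large effects in either setting. Retire a line as negative only if both intervals exclude a meaningful effect, and record the conditions tested.

Before paying for sequencing, check candidates with an independent allele, a single-fish novel tank test and an endurance test for weakness. Watch their home tanks in covered and exposed positions too. Avoid labelling the high swimmer less anxious, as the meaning of that behaviour is unknown.

Evidence for this masking is narrow, and lighting or background may contribute alongside shelter. The paired settings will show whether it affects these six lines.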